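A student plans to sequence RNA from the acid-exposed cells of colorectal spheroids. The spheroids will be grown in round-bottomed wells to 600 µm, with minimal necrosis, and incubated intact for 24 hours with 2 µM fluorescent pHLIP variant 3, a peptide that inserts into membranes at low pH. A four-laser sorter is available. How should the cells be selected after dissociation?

Dissociation erases position, so any selection rests on a belief about where the label was. For a probe entering from outside, the natural belief is that brightness falls with depth. But when binding is lasting and exposure is long, even weak capture can add up, and the best-supplied cells need not be the brightest.

In this case the interior has the poorest access but the acidity needed for insertion. A student who took the brightest cells for surface cells, and collected dim ones as the core, would discard the population of interest and invert the comparison.

Under these conditions the core is much brighter than the rim, probably because inserted peptide is retained. The outer 50 µm is moderately and nonspecifically labeled, and a trough lies at about 50-100 µm. The core cells are therefore pHLIP-positive, but so are rim cells, and one color will mix them.

The student should add K-pHLIP, a non-inserting control that labels the rim but not the core, carrying a second dye. The three zones should first be confirmed in 5 µm equatorial sections, as the pattern is established in only one line. The remaining double-labeled spheroids are then dissociated and sorted with compensation for spectral overlap. The acid-exposed fraction is pHLIP-positive and control-negative, and pHLIP-negative cells provide the comparison.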